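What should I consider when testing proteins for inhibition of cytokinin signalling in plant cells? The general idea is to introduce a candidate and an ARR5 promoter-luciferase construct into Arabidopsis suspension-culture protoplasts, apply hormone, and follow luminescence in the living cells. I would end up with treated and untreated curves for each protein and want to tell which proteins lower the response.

**Best answer:** Each curve combines light from luciferase made regardless of hormone with light from enzyme induced by it. The first component grows overnight and swamps most of the second, so begin measuring roughly six hours after transfection and apply cytokinin an hour later.

The induced component is small even then, apparently because the cells have limited B-type response regulator activity. Co-express one, such as ARR2, to make it large enough for inhibition to show. Then compare the treated-minus-untreated area under the curve for ARR2 alone and ARR2 with each candidate.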